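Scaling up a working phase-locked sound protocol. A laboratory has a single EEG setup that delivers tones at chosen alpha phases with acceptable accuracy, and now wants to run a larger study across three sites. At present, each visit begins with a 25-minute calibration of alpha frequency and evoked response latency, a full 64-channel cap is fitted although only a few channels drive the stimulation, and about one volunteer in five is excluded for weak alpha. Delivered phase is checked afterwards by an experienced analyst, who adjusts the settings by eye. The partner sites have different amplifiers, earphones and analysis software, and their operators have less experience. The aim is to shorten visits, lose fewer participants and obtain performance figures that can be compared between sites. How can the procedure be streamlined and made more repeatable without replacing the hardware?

The biggest gain will come from turning the analyst's judgement into one shared script, with each site's hardware reduced to a measured delay. Develop it by replaying existing recordings, including those from excluded volunteers, so that each shortcut is tested before anyone is recruited.

Start by bench testing every rig. Feed an attenuated 10 Hz signal into the amplifier and record the earphone output with a microphone on the same clock for a few hundred tones. At 10 Hz, 10 ms is 36°, so compensate for the mean delay and aim for jitter below about 3 ms. Excess jitter usually calls for smaller buffers or a low-latency audio driver. Match sound levels too, and repeat after software updates.

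To shorten visits, fit only the driving channels and their neighbours, the outcome channels and an eye channel, typically 8 to 12 electrodes with the same reference everywhere. Keep 64 only where topography is an outcome. Estimate alpha frequency automatically from two or three minutes in the task's eye condition, updating between blocks. Use a group value for evoked latency if existing data show a spread under about 10 ms. Otherwise, measure it once per person.

For weak alpha, try a small Laplacian or an individual spatial filter, and trigger only during bursts that exceed the spectral background. Run to a fixed trial count with a time limit, so weaker alpha costs minutes rather than participants. Closing the eyes helps if the task allows. Screen the remainder with a short recording before the full visit.

For comparable figures, have every site export raw EEG and markers to one automatic pipeline. Mute about 20% of triggers and score onset phase on those, since evoked responses distort the estimate. Report circular mean error, circular standard deviation, percentage within 45°, trigger rate and exclusions. Change offsets only by rule, for example when mean error exceeds 15° over 100 muted triggers.

If you also report phase at the evoked latency on audible trials, use a causal estimate such as the endpoint-corrected Hilbert transform, which mainly shows where the prior rhythm was heading. Zero-phase filtering can make conditions that were opposite at onset look nearly in phase by then, probably because the later response leaks backwards. That alone doesn't mean targeting failed, so check the muted trials before retuning.

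Finally, have each site run three to five pilots from a one-page checklist, with the original rig's accuracy as the pass mark. The analyst then reviews only flagged sessions.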